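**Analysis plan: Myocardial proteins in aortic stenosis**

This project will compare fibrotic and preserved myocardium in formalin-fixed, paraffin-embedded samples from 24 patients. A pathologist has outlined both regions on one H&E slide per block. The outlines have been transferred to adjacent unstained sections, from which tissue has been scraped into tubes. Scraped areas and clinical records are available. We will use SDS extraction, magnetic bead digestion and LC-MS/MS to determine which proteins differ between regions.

**Preparation order.** We will reduce and alkylate in the lysate as usual. Bead clean-up needs to come first when the extracted tissue itself carries H&E, because peptide yield can otherwise fall steeply, probably owing to eosin. Here the stained slide serves only as a map, and no dye enters the tubes.

**Processing.** Dewaxed tissue will be extracted and de-crosslinked in 2% SDS, 300 mM Tris, pH 8. Lysates will receive 10 mM DTT at 50 °C, then 20 mM iodoacetamide at 22 °C in darkness, for 45 minutes each. Proteins will be bound to a tenfold mass of SP3 beads in about 70% acetonitrile, washed, and digested with trypsin. Peptides will be acidified, rebound in 95% acetonitrile, washed, and eluted in 2% DMSO.

**Quality control and statistics.** We will record fluorometric peptide yield per area and missed cleavages, and inject equal amounts in random order. Log-transformed protein intensities will be compared within patients using paired tests, with the false discovery rate controlled at 5%.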